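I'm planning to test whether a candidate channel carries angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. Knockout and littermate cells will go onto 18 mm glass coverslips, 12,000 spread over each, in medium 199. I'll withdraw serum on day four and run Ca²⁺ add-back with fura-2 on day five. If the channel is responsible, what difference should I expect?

Best answer: Possibly none. Your measurement takes minutes, but it comes after days in an environment chosen for convenience, and physiology established beforehand tends to persist into a test. Yeast offer an example: azide slows their internal particles much less if they have first had a sugar-free wash, probably because they acidify less.

The relevant prehistory for you is growth at under 50 cells/mm². Cardiac fibroblasts kept that thinly become myofibroblast-like by about day five, although why is unknown. Their Ca²⁺ release shrinks and entry can become undetectable. Your controls would then resemble knockouts, and you might discard the right channel.

Keep local density above about 300 cells/mm², treating that as a guide. Pre-plate for a day, then seed 10,000 cells as a 10 µL drop on a dry coverslip. Let them attach for one to two hours without drying, and add 1–2 mL of medium. Match density between genotypes, and confirm a sustained add-back rise in controls before interpreting the knockout.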